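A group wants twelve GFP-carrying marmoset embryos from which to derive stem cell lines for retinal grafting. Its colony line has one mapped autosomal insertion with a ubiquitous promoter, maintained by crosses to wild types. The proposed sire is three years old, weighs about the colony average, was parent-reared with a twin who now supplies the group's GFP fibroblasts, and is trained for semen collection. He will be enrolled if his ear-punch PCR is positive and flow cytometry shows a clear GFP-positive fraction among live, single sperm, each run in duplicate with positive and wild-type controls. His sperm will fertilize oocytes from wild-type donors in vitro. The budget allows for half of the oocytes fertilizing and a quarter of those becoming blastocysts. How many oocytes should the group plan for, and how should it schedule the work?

If the sire is hemizygous and transmits the insertion to half his embryos, one oocyte in sixteen yields a GFP blastocyst, and twelve require 192 on average. The fertilization and development rates are stated allowances, but the transmission rate depends on the enrolment tests establishing his own genotype.

In a marmoset they may not. Twins share a placental circulation and routinely exchange blood-forming cells, and this male's twin carries GFP. A genetically wild-type male could therefore give a positive ear PCR from his twin's leukocytes in the tissue. Duplicates and controls guard against contamination and assay failure, but would simply confirm this real signal. His age, weight and training raise no concern, and a single autosomal insertion excludes sex linkage or multiple segregating copies.

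Sperm cytometry helps, but a clear positive fraction need not mean half the sperm carry the gene. Twin-derived cells may contribute to the germ line, although how often is uncertain, and a small contribution could pass this criterion. Fluorescence is also a poor count of carriers, since developing sperm share protein through cytoplasmic bridges and then discard most of their cytoplasm. He may well be a true carrier, but if only a tenth of his sperm carried the insertion, the average requirement would rise to 960 oocytes.

Before any donor is stimulated, the group should run digital PCR for the insertion against an autosomal reference on swim-up sperm cleared of somatic cells. About 0.5 copies per haploid genome supports enrolment, while a substantially lower value calls for another sire who meets that standard. With transmission confirmed, it should plan for about 270 oocytes, because 192 gives only slightly better than even odds of twelve, whereas 270 gives roughly ninety percent at the budgeted rates. Collections should run in successive rounds, with derivation begun as blastocysts appear, and stop once the twelfth GFP embryo is in hand.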